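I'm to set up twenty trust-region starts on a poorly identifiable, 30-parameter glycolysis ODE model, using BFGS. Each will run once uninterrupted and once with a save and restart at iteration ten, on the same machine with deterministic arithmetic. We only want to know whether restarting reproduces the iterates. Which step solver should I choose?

Approximate curvature gives me pause, since minimizing an imperfect local model precisely can mean following its faults. That is probably why exact steps can find fewer good fits per gradient evaluation than steps in the gradient–Newton plane. Reports are mixed, so anyone seeking best fits should compare both from shared starts.

But for that loss to mislead me, my answer would have to depend on fit quality. I'm comparing each run with its own twin. A run heading for a poor minimum must repeat itself just as faithfully as a successful one.

I'll keep the solver our pipeline normally uses, exact or otherwise, run the twenty pairs, and compare their iterates.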